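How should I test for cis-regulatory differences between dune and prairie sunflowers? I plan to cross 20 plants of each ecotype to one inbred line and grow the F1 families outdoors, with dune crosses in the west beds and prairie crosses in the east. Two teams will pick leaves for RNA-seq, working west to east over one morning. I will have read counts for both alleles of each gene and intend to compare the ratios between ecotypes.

Your route reaches every dune cross before any prairie cross, so ecotype will coincide with both collection time and location. Change that before you plant.

Sharing a cell protects an allelic ratio only from influences that scale both alleles equally. In leaves of field-grown maize hybrids, ratios at hundreds of genes vary with collection order within about 90 minutes. Most genes show no detectable shift, but those that do can outnumber the genes that differ between populations. Whether time or position is responsible is unsettled. The effect isn't established in sunflower, so design against it and check your own data.

1. Plant each dune cross beside a prairie cross, with the pairs in randomised blocks. Have each team collect whole pairs in field order. This matters most, because it balances ecotypes over time and position together.

2. Record order, time, team and position for every leaf.

3. Filter reads and SNPs for reference bias as usual. This won't remove order effects.

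4. Plot ecotype against order and position. If the ecotypes don't overlap, adjustment cannot reliably separate ecotype from sampling.

5. If they overlap, fit each gene's log2(wild allele count/inbred allele count) on ecotype, block, team and a cubic polynomial of order within each team, plus any design covariates. Weight each ratio by the precision expected from its read count.

6. Report the adjusted ecotype effects. Give the number of genes that vary with order beside the number that differ by ecotype, bearing in mind that both depend on the test and its power.

Your current layout would give a contrast that you must report as confounded and then repeat. Plant the pairs instead, and treat differences that survive adjustment as evidence of cis-regulatory divergence in leaves under your conditions.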